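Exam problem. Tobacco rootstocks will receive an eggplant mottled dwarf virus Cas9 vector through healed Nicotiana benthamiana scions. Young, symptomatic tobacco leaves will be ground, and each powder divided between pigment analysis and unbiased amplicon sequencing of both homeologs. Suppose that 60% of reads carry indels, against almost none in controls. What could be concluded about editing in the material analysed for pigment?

Model answer. An editing frequency from one sample is being applied to another, which is unsafe when an intervening step lets some cells outgrow the rest. That happens when plants are regenerated from such leaves: the edited fraction is only about half the leaf frequency, apparently because infected cells regenerate poorly.

Such a bias needs growth between the measurement and the final material. Here both portions come from one powder, and nothing is cultured. The high value is also plausible, because tobacco is the rootstock, where editing is about three times that in a scion.

Take the result at face value. About 60% of target copies in the material analysed for pigment carry indels. Report indel reads divided by total reads for each homeolog beside the pigment values, without halving them.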